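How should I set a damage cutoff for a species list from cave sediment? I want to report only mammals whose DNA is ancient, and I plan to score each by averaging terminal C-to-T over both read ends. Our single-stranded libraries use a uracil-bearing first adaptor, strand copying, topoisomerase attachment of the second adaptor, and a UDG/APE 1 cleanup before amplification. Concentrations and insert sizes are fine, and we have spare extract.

Plot the ends separately before choosing any cutoff. Your cleanup also attacks sample uracils and, despite the copying, can erase 3′ C-to-T while sparing 5′ damage and yield. That could roughly halve your scores and exclude ancient species. If only the 5′ end rises, remake one library with dSpacer, a stable abasic analogue, replacing the adaptor's uracil, and omit both enzymes. Evidence is limited, so confirm that the 3′ rise returns before rebuilding and scoring the others. Run a blank and input dilutions too, because dSpacer controls dimers less well when DNA is very scarce.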